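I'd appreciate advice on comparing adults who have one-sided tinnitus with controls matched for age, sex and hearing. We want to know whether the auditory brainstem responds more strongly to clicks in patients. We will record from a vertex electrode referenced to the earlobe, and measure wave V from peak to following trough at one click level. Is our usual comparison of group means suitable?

Yes, it is. Extra analyses are called for when this question is asked with colliculus fMRI, where a group difference can depend on how the structure is outlined and its voxels chosen. There you would vary those two choices one at a time.

Your amplitudes come from scalp electrodes, so neither choice exists. Reject artefacts, average the sweeps and mark wave V without knowing who has tinnitus. Then run your planned comparison and report the mean difference with its confidence interval.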